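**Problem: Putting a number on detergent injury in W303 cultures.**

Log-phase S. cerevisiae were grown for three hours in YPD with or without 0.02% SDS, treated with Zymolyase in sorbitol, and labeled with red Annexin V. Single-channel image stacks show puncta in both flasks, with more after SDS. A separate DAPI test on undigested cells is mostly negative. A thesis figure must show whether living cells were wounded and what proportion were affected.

Repeat the labeling with Calcofluor white added after the 20-minute Annexin V step, and judge each punctum by the chitin beneath it. A ring is a bud scar, so leave that punctum out. A filled spot indicates a wound, so leave it in. For each flask, report 100 × (cells with at least one punctum off the scars) / (all cells scored), recording lysed and evenly stained cells separately.

**Reason:** Scars can expose phosphatidylserine without treatment, and about half of growing cells have one. Your single-channel stacks cannot identify them. Subtracting the control misses new wounds on already labeled mothers and ignores changes in their abundance. Evidence for this background is narrow and comes from digested cells, so see whether your untreated puncta sit on rings.

**Confirmation:** Give undigested cells 15 minutes in DAPI medium containing nothing extra, SDS, 20 mM EGTA, or both. Calcium seems to permit very quick resealing, so expect a small minority to stain with SDS and a majority with both. EGTA may itself sensitize cells, so that majority is not the wounding rate in YPD.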